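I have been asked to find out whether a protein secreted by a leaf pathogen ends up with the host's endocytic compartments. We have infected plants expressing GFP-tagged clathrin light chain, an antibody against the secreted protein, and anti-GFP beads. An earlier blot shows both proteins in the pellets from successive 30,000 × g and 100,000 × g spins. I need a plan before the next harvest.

I will make the 30,000 × g pellet my main input for the beads, resuspending it without detergent. Coated vesicle size would point me to the faster pellet, but effectors tend to co-purify only weakly from there. Plant vesicles lose clathrin slowly, so my bait probably also catches larger compartments that sediment earlier. That crude blot cannot tell me which pellet holds associated cargo. Since the evidence is qualitative and narrow, I will also capture from the faster pellet, comparing total cargo and cargo per captured bait from equal tissue.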